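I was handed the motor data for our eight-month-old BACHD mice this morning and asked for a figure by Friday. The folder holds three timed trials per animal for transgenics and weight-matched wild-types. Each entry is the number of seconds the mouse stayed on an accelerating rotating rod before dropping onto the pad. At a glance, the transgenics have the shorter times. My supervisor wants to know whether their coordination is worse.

Could short times mislead me? They could on poles or beams, where impaired BACHD mice can finish early, as young N171-82Q mice can on poles. There I would need error counts and a prediction specific to model, age and task. But these are times until falling, with a motor setting the pace, so losing control cannot improve the score. I will average each mouse's trials, compare genotypes two-sided and read shorter as worse. Since motor findings differ between labs, I will check our own confidence interval before writing the caption.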